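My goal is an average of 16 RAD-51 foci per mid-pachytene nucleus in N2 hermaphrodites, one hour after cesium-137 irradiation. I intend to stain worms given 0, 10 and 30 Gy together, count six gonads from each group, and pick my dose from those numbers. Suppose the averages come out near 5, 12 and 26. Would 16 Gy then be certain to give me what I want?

It would be the right first dose, though it wouldn't guarantee an exact count. Those averages give a slope of 0.7 foci per Gy, and (16 − 5) / 0.7 rounds to 16 Gy. Individual nuclei will scatter around the mean.

That slope is what to expect for your strain, stage and timing over 10 to 30 Gy. It is only about a third of the textbook 2.3 breaks per Gy, which is why doses calculated from breaks come out too low. Other labs' yields don't all agree, however, so keep the pilot, and follow its curve if the numbers differ from those you suppose.

Your calibration applies to the conditions under which you make it. Use the same age each time, such as 22 to 24 hours after L4, along with the same source, fixation time, antibody and imaging settings. Your proposed dose is also low enough to preserve the usual preference for chromosome arms.

If the pilot looks as you describe, go ahead with 16 Gy.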